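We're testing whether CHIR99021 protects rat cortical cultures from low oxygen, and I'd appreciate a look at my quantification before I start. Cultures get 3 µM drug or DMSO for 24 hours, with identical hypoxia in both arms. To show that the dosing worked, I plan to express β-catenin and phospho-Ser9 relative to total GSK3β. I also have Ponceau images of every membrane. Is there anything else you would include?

What stands out is that both readouts use the drug's own target as their denominator. A day of CHIR99021 can leave less GSK3β protein as well as less activity, as it does in SH-SY5Y cells at 10 µM. Both ratios could therefore climb with no extra β-catenin or phosphorylated kinase.

1. Use Ponceau to assess loading. For each of the three targets, divide band/Ponceau in treated cultures by band/Ponceau in hypoxic DMSO cultures.
2. Call dosing successful when β-catenin rises in similarly loaded lanes. Specify that GSK3β need not equal the control.
3. Treat phospho-Ser9 as descriptive, since inhibition does not depend on it. Accompany its ratio with the separate phospho and total values.
4. Run several independent pilots, preferably measuring Axin2 induction too, and set the β-catenin threshold above DMSO variability. Confirmed cultures must clear it, while DMSO-only pairs must not.

I can't predict how much GSK3β your cultures will lose, if any. A repeatable loss in the pilots would be useful corroboration.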